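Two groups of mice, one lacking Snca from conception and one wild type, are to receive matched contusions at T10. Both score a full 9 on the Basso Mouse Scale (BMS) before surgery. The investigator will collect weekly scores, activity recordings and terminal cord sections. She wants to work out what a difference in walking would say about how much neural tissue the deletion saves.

Stepping requires both surviving circuitry, C, and drive to that circuitry, D. Write the score schematically as B = f(C, D).

Deletion may raise C while lowering D through altered dopamine release. Intact animals compensate, but injury probably increases their dependence on dopamine. Knockouts can thus score around two points lower with more axons and normal activity. One score cannot separate the two inputs, and shams never express the deficit.

We therefore change D while C stays fixed. A direct agonist bypasses release, and minutes are too short for regrowth. On days 7 and 14, score both genotypes blind, give the D1/D5 agonist SKF-81297 at 1 mg/kg intraperitoneally, and calculate:

Δ = BMS at 15 minutes − BMS before injection.

Retesting also contributes to Δ, so randomize some mice to vehicle. Using group means, the interaction is:

I = (Δdrug − Δvehicle) in knockouts − (Δdrug − Δvehicle) in controls.

A positive I from transient, knockout-only gains, with 10-minute movement time unchanged, suggests underdriven circuits. It does not prove dopamine deficiency. Support is sparse, and higher-scoring controls may have less room to improve, so consider adding low-scoring controls. Estimate C independently by counting axons and neurons.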